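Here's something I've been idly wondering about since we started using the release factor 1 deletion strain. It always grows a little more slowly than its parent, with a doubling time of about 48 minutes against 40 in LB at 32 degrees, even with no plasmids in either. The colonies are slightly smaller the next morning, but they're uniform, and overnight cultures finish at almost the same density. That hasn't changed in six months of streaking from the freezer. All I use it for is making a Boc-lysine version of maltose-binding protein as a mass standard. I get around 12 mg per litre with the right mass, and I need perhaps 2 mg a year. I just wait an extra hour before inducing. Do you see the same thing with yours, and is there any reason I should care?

There's no reason to care for what you're doing. I don't have cultures of my own to compare, but modestly slower growth is common in RF1 deletion strains. Depending on the background, it can reflect poor termination at remaining amber codons or mutations acquired during strain construction.

Uniform colonies, nearly normal final density and six months without change all suggest a stable strain. Your protein has the right mass, and one litre covers about six years of use, so freeze it in small aliquots at −80 °C and keep waiting the extra hour.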